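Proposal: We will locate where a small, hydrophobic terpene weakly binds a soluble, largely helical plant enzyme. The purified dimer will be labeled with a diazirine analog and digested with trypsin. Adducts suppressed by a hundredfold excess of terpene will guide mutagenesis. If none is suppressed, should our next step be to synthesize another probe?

Review: One requirement decides everything here, and a requirement modeled on typical positives can exclude real exceptions. The pocket finder FTMap, for instance, misses receptor pockets under its usual score cutoff, probably because other sites compete for its simulated probes. Suppression is your cutoff, so you might abandon a probe that had found the pocket.

In a membrane protein, a real site can remain labeled despite that excess. For your enzyme this is only a suspicion, but check before making another probe. Treat suppression as a bonus and unsuppressed adducts as unresolved. Titrate the probe, favoring early, saturable labeling, and seek structural support for a pocket, allowing one or two helical turns from the label. Then mutate the pocket's lining and measure both baseline activity and any terpene response, since a mutation can change either.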